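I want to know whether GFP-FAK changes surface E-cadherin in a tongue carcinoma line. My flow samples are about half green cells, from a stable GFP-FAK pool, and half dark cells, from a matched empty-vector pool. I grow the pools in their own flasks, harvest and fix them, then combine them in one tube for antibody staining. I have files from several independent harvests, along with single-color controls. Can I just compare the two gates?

**Best answer:** Most people would gate on GFP and compare median E-cadherin between the gates, and that is right for your samples.

It goes wrong when green and dark cells have lived together. In a partly transfected culture they share junctions, matrix and medium, so a transgene may change the dark cells, sometimes more than the green ones. The comparison can then point in the wrong direction, and the baseline has to come from separate control cultures.

Your cells first met after fixation. The dark cells had no chance to respond to the green ones, so they already are a separate control culture. Sharing a tube just gives both the same staining.

Gate on single cells, apply compensation, and draw the GFP boundary using your single-color controls. For each harvest, subtract the dark gate's median E-cadherin signal from the green gate's median. Report the mean difference and its confidence interval, counting each independent harvest as one replicate.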